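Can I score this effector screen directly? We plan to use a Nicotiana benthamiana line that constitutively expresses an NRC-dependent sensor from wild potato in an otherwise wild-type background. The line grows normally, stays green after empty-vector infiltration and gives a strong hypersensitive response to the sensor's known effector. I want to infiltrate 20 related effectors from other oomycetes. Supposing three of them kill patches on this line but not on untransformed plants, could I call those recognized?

Yes, that is the right reading.

Dead patches mislead when an imported sensor turns on the host's NRC helpers with no effector around. Rpi-amr5 and Rpc2 from Solanum americanum behave that way, so anything infiltrated with them into wild-type leaves appears to be a hit. They are tested in plants lacking NRC2, NRC3 and NRC4, with S. americanum NRC2 added.

Your line already expresses its sensor alongside the native helpers and remains healthy, even when Agrobacterium is present. It also responds to the known effector, so the sensor is functional with those helpers. A sensor that is both quiet and functional belongs in the ordinary assay, and rebuilding your system in a knockout would cost time for no benefit.

Put empty vector and the known effector on each leaf, repeat across several plants, and keep the untransformed comparison, which catches effectors that kill independently of your transgene. Run the screen in the line you have, and report reproducible, transgene-dependent death as recognition.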